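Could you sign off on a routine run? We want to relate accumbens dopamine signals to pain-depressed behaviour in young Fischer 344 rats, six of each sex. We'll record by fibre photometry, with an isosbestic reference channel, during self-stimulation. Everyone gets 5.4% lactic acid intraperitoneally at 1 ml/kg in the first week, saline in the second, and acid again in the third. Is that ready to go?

Movement artefacts would be most people's concern, but your reference channel lets you correct for them.

I'd hold off because you are giving different groups one strong insult and counting on all of them to recover. A level that briefly slows one group can flatten another for long enough to contaminate its control measurements.

Your females could spend the saline week still impaired, and you might mistake signals from barely responding animals for a sex difference in dopamine function. In this strain, 1.8% can lower females' maximal rate about as far as 5.4% lowers males', even when their baselines are indistinguishable. One injection at 5.4% can almost stop them responding, and they may not be back to normal in two weeks. The recovery evidence is slight, nobody knows the cause, and not every lab finds the same pattern, so check it in yours.

Drop 5.4% for females. Work upward in a few rats per sex, from 0.9% in females, until maximal rate falls partly and comparably. Then let each rat's return to its original baseline decide when it is recorded again.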